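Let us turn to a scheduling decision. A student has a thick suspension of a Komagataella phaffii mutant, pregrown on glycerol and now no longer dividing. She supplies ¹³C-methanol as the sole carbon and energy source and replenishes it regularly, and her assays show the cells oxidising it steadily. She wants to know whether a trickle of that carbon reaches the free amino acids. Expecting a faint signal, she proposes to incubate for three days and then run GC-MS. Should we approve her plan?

Yes, we should. You may remember that long incubations can backfire when resting yeast have only formate to live on. Formate yields one NADH, the cells probably starve, and unlabelled carbon from their biomass dilutes the free pools. In that situation we would harvest at about a day.

But she is feeding methanol, which yields up to twice the NADH. Non-growing cells can keep gaining label from it over three days, so her 72-hour harvest is sensible, and cutting it short would probably cost her signal.

Here is how she proceeds. First, she sets up replicate labelled cultures and parallel cultures with ordinary methanol. She feeds them identically and keeps measuring residual methanol so that she knows how much to add.

Second, at 72 hours, she quenches the cells in 60% methanol at about −27 °C, filters them quickly and extracts them in hot 75% ethanol. Speed matters because free metabolites turn over rapidly.

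Third, she corrects the peak areas for natural isotopes in everything except the metabolite's own carbons. For each fragment, she divides every isotopologue's area by the sum of them all. Her measure of labelling is the control's M+0 fraction minus the labelled sample's M+0 fraction.

Fourth, she decides which numbers to trust. A fragment is usable only if its control matches the theoretical distribution within 5%. A drop counts only if it is larger than both that measured error and the scatter among replicates.

Finally, she asks where the label sits, beginning with serine and methionine. Label confined to the carboxyl carbon could come from ¹³CO₂ that the cells released and then fixed again. Label in fragments lacking that carbon supports incorporation of methanol carbon before it became CO₂. She can book the instrument for day three, as she intended.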